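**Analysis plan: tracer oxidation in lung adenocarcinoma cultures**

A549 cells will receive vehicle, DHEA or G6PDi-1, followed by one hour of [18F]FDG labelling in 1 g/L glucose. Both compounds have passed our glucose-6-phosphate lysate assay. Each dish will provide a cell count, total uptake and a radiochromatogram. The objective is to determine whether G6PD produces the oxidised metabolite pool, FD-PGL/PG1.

Base the primary analysis on added G6PD and H6PD knockdown arms, each compared with a non-targeting control. Immunoblots of both enzymes will set the labelling time, at approximately 72 hours. Attribution requires that depletion reduce FD-PGL/PG1, which we anticipate for G6PD but scarcely for H6PD.

We will report the combined lactone and acid area as a fraction of all peaks reaching five times background, and also multiply that fraction by uptake per cell.

Drug comparisons will be secondary and two-sided, because compounds that block glucose-6-phosphate oxidation can nevertheless elevate this pool and tracer uptake. Concordant drug effects will not overrule a knockdown. An increase will not be classed as inhibitor failure or greater native glucose flux.

Lysate testing will be extended to FDG-6-phosphate, with and without each compound (30 mM substrate, 0.6 mM NADP+, 340 nm), to look for substrate dependence.

Because support is slight and findings elsewhere are mixed, the analyst must confirm the direction of every effect in A549 cells.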